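A genome biologist tends to assume that where an antibody pulls down more DNA, more of its target protein was bound. Yet some regions release more DNA to begin with, probably because they break up easily.

An imaging scientist likewise assumes that a filter guided by brain anatomy scores well because anatomy helps. Yet it also smooths less, which some scores reward in itself. Both have a number with an unacknowledged second ingredient.

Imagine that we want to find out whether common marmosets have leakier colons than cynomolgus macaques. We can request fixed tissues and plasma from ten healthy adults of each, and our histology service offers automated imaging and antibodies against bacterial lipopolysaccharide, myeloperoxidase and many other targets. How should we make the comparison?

Again we have unlike groups, whose numbers may have different ingredients. If we simply stain the colon for bacterial products and neutrophils, retention and resident cells will add signal, just as extra starting DNA and gentle smoothing raised those scores. The species with more could be wrongly declared leaky.

For this pair, that's only a possibility. But in healthy African green monkeys, colonic lipopolysaccharide and myeloperoxidase exceed healthy rhesus levels and rival some chronically SIV-infected rhesus, with intact epithelium and nearly clean distant nodes. Such stains can't rank species, so reserve them for changes from each species' baseline. For our comparison, stain claudin-3, trace three or four stretches at 100×, and calculate the percentage damaged. Then look for lipopolysaccharide in axillary nodes and plasma.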